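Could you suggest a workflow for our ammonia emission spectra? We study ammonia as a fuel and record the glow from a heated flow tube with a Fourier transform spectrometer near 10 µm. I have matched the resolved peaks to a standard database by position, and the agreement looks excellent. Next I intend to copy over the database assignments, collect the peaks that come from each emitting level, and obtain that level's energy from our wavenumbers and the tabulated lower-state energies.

What catches my eye is that you matched by position but will group by upper state. Good positions do not validate those labels. A record can have the right wavenumber, intensity and lower state but the wrong P/Q/R branch, and hence the wrong upper J. Your peak would inherit that error and land about 2BJ from the rest of its group. Ammonia's rotational constant B is near 10 cm⁻¹, so that is around 100 cm⁻¹ at J = 5. If many records are affected, even medians fail.

Start with the per-line reference codes and obtain the lists from which the database was built. Note which positions are purely calculated, and put partly assigned lines aside.

Next comes the essential part. Find each database line in its parent using only the complete lower-state assignment, the wavenumber and the intensity. Leave out branch, upper J and upper parity. Try 0.005 cm⁻¹ and a factor of two, then tighten and loosen both to see that the matches stay unique and stable. Compare the two lists' intensities at one temperature and abundance, rather than using your emission peak heights.

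Now count the agreements, label conflicts and unmatched lines. I know of this problem in only one isotopologue of another molecule, with no established cause, so ammonia may be clean. If conflicts are negligible, carry on as you intended.

Otherwise, calculate E″ + ν for each disputed line and see which trusted, symmetry-allowed level with J′ = J″ − 1, J″ or J″ + 1 it reproduces. Use that test throughout if you cannot get the parent. Read some raw records to rule out your parser, then amend the upper labels in new columns.

Finally, transfer the repaired labels and group with no wavenumber cutoff. List relabellings, position differences and unmatched lines separately. Plot absolute residuals against wavenumber on a log scale, before and after, marking strong and weak lines. Label errors should clear from both. Keep purely calculated positions out of your empirical averages.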